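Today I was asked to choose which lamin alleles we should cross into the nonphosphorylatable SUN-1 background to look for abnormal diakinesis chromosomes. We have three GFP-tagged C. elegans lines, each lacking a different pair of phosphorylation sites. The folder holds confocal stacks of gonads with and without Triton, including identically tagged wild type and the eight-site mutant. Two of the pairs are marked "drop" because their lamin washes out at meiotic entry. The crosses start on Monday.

I can't drop those lines yet. Their remaining sites might allow enough phosphorylation for detergent to remove lamin, but too little for its normal movement into the nuclear interior. I could be discarding the very alleles worth crossing.

The untreated stacks let me check. I'll take one equatorial plane per nucleus, since projections mix rim with interior, and use mean intensities to calculate Q = (rim − background)/(interior − background). Each gonad then gives D = mean transition-zone Q/mean mitotic Q. Wild type should fall below 1, and I'll compare each line directly against it, with gonads as replicates.

Any line whose D rises toward 1 goes on the crossing list. If it also resists Triton, loosening is strongly impaired. If it extracts normally, its sites probably contribute alongside others. A line that looks normal both ways gets "no detectable effect," pending larger site combinations.

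The ratio's extra sensitivity rests on few mutants and has no established cutoff, so I'll check the variation among our gonads to see whether we need more images before Monday.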